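An implant-shaped hole in a stained tissue section can look just like resorption. With silica aerogel implants, I read, the slice may simply have come off the slide during staining, possibly because a stiff, porous solid barely touches thin adhesive coatings. Glass coated with egg albumin holds it better.

My other reading concerned enzymes tethered to zeolite particles by a peptide. They withstand ordinary washes, yet a releasing solution strips many off after mild crosslinking, which probably makes too few links. The particles seem to carry dead enzyme until someone assays the liquid. In both cases, surviving preparation says little about surviving the next bath.

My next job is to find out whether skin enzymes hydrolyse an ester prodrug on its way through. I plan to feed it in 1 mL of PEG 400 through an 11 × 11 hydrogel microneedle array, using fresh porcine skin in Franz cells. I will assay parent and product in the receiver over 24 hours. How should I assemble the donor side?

I notice that I would be making a contact by hand and then trusting it for a day under liquid. If it gave way, I would see only an absence, and invent chemistry to explain it. The array is my slice or enzyme, and the PEG is my bath. This hydrogel needs water from the skin to swell, so withdrawn needles deliver nothing. Finding neither parent nor product, I might decide that the skin traps or destroys the prodrug.

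I can't borrow glue or crosslinker, since the backing must stay open to the liquid. A permeable weight is also known to be unreliable. I will put a 0.5 mm steel spacer around the array for swelling room, press for 30 seconds, and lay on a rigid grid with about 60 mm² open. I will clamp that between the chambers before pouring, and afterwards check that the needles are swollen and still seated.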